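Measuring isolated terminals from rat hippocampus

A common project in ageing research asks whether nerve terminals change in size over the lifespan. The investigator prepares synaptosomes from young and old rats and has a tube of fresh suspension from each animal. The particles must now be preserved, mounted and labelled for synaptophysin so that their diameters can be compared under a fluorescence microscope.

The choice of fixative directly affects the diameters. Formaldehyde joins suspended terminals into clumps, and cooling, shortening or quenching the reaction does not prevent this. Rejecting large objects afterwards leaves small aggregates behind and may bias the sample. Use ethylene glycol bis(succinimidyl succinate), abbreviated EGS.

1. Disperse the material in ice-cold PBS with one pass through a 27-gauge needle. Exclude Tris, which consumes EGS.
2. Add fresh 100 mM EGS in dry DMSO to reach 2–2.5 mM, and incubate for 10 minutes.
3. Quench for 30 minutes at 4°C in 50 mM glycine, pH 7.0.
4. Allow one hour on polylysine-coated glass, without centrifugation. Its positive charge holds the negative particles.
5. Rinse twice, permeabilize for 10 minutes in 0.05% Triton X-100, block and label.

Support for this procedure is qualitative and comes from mouse cortex, so confirm that brightfield sizes match those of an equally dense unfixed sample. Because unfixed terminals also aggregate, limit pelleting and delays. Mix separately dyed aliquots before processing, and treat two-colour objects as likely aggregates.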